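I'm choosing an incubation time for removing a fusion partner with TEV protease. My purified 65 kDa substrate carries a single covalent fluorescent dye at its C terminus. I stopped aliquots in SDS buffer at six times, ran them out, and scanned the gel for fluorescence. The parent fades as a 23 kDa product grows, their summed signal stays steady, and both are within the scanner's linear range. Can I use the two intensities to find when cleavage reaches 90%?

Use the band fractions directly, as you propose. Subtract local background, then calculate percent cleaved = 100 × P/(P + F), where P is the product's fluorescence and F is the full-length protein's.

Such fractions can mislead on a Western blot, where an antibody may detect a parent and its fragment with different efficiencies even though both contain the epitope. There you would first compare the blot with an antibody-independent measurement. Your signal already comes from one covalent dye per molecule, read in the gel without transfer or antibody binding. The steady total also supports equal signal before and after cutting, so no response factors are needed.

Do not divide by molecular mass, because the short product carries as much dye as the parent. The released fusion partner is unlabeled and does not enter the calculation.

Plot the percentage against time and choose the earliest sampled time at or above 90%. Keep the same substrate concentration, protease ratio, buffer and temperature when you scale up.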